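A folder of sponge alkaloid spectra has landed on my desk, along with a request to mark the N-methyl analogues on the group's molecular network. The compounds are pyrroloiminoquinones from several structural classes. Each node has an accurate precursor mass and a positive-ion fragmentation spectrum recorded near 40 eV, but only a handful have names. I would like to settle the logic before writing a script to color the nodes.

The usual shortcut would be to flag every loss of 15.0235 or 16.0313 Da, but that would also color methyl-free compounds. Their shared ring system apparently rearranges to expel •CH₃ and CH₄, and no intensity cutoff is known to distinguish this from genuine demethylation.

My script should compare relatives instead. Once I have corrected mass bias against known compounds and grouped nodes by class, it will test whether the precursor and core fragments both sit one CH₂ (14.0157 Da) above those of the unmethylated parent. For makaluvamines, I expect 202.0975 in place of 188.0818. For tsitsikammamines, recognized by an ion near 211.04, I expect roughly 159.05 in place of 145.03.

I will review bromination and alternative sources of the carbon, including O-methyl, S-methyl and side chains, by hand. Consistent shifts or a reference match earn a putative N-methyl color, and corresponding methyl-free evidence earns another. The rest stay gray, probably including most discorhabdins, which have no established marker.

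The evidence behind this logic is thin, so the script must first distinguish makaluvamine A and I standards run here.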